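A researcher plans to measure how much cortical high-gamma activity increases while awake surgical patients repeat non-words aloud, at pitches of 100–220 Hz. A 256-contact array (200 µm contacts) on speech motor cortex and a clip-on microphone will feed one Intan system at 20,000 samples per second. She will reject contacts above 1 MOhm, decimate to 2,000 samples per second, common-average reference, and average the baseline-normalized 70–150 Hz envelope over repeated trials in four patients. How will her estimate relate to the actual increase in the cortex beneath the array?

High-gamma analysis was developed on millimetre-scale clinical contacts, and it relies on low electrode noise, little pickup and a reference containing little of the local signal. Your smaller contacts have higher impedance, so those assumptions deserve a look.

Voice pickup could inflate the increase. Fundamentals of 100–150 Hz lie inside your band, survive trial averaging of the envelope, and escape common averaging if they couple unevenly. However, speech motor responses are large, often roughly doubling power, so pickup would need to reach microvolts across many contacts to compete. That can happen with vibrating cables or poor grounding, but sharing an Intan system does not imply it, since the microphone normally bypasses the headstage.

Two effects work the other way. Electrode noise, roughly a microvolt or less in this band on good contacts, raises the baseline only modestly against several microvolts of cortical signal. Common averaging removes shared activity, but high gamma decorrelates over millimetres, so an array spanning centimetres loses little.

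I expect your estimate to track the real increase, perhaps slightly understating it. Confirm this in each patient by checking electrode spectra for a narrow line following voice pitch. True responses should be broadband and often begin before voicing.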